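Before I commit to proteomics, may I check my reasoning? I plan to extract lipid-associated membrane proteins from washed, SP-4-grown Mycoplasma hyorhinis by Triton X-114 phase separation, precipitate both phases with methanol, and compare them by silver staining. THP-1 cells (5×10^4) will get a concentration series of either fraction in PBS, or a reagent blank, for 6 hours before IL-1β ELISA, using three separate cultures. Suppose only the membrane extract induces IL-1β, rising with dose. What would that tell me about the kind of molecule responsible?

Triton X-114 separates molecules by their affinity for detergent. On warming, lipoproteins, integral membrane proteins and lipids collect in the detergent phase, while soluble proteins and other hydrophilic material stay in the aqueous phase. Methanol precipitation then recovers the proteins and removes most of the detergent and much of the free lipid.

Mycoplasma DNA and RNA can also stimulate innate receptors, so it is reasonable to ask whether they could be riding along. They are highly charged, however, and partition overwhelmingly into the aqueous phase. For them to explain your result, traces in the membrane extract would have to be active while the fraction that received most of them did nothing across its concentration series. Naked nucleic acid is also a poor stimulus for IL-1β in THP-1 cells without delivery into the cell. Carryover is therefore an unlikely explanation, and your aqueous fraction already provides the useful comparison.

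The inactive blank argues against the reagents being responsible, and a dose response in three separate cultures would show that the activity is a reproducible property of the extract. The biology fits as well. Mycoplasmas have no LPS or peptidoglycan, but they carry abundant lipoproteins, which partition into this detergent and stimulate monocytic cells through TLR2. Silver staining will show whether the fractions have distinct protein profiles, though it cannot say which band is active. In a lipoprotein, the activity usually resides in the acylated N-terminus, so several proteins or their small lipopeptide fragments could contribute.

You could conclude that the activity travels with the hydrophobic, membrane-associated material, and that lipoproteins or lipopeptides are the leading candidates. That falls short of identifying the molecule, but it is a sound basis for taking the detergent fraction to proteomics.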